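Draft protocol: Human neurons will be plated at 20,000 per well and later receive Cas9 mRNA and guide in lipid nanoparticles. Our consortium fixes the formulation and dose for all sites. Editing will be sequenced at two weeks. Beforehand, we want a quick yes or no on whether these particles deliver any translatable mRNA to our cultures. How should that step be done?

The obvious choice, GFP mRNA, substitutes an easy cargo for the real one. Substitution misleads when it is used to rank carriers, because their order can change with the load: a brighter formulation can be the poorer editor in neurons.

That may be true of yours too. However, the consortium has fixed the formulation, so no candidate can be wrongly dropped. Green neurons establish that some mRNA arrives and is translated, wherever these particles would rank for editing. Use the ordinary reporter check.

1. Load the specified formulation with GFP mRNA.
2. Treat three wells at the specified dose, leaving three untreated.
3. Image the next day at identical settings.
4. Record a yes if treated neurons fluoresce clearly above background.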